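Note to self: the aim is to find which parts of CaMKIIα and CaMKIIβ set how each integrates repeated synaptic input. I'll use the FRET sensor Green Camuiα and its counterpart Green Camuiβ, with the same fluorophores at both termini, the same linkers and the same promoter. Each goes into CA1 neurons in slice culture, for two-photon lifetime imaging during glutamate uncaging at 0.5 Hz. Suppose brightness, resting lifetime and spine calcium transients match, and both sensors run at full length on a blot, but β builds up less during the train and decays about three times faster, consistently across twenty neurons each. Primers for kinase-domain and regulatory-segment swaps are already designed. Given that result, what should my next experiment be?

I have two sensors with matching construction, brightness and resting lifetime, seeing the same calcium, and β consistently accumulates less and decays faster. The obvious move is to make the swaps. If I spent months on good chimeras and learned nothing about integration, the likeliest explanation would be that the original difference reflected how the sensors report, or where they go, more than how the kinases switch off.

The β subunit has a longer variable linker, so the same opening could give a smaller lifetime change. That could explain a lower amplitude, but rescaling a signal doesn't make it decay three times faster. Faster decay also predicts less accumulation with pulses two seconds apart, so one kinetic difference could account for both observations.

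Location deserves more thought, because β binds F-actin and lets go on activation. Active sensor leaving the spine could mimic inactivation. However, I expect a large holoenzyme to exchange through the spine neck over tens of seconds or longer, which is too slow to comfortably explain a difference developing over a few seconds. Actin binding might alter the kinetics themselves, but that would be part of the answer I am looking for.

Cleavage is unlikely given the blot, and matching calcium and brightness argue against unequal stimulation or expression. But does a full-length subunit necessarily join a full-sized ring? I have been treating both sensors as holoenzymes without measuring that. CaMKII stays active between pulses because adjacent subunits phosphorylate one another. A sensor short of neighbours would still open with calmodulin, yet close sooner and accumulate less, which is the whole of my β result.

Using identical tags doesn't settle this. The C-terminal fluorophore adjoins the association domain, and what one isoform tolerates might hinder the other. Endogenous subunits might rescue such a defect, but I can't count on it. None of this proves that β assembles badly. It does leave an artefact that would pass every control I have and could carry over into each chimera built on that backbone.

So the primers can wait while I measure native size. I'll run lysates of cells expressing each sensor over a size-exclusion column, following GFP fluorescence and comparing with singly tagged CaMKII holoenzyme. If β shows an excess of smaller species, I'll change its linkers or tag positions before comparing kinetics again. If both elute as holoenzymes, the swaps are on firmer ground. I am confident this is worth a few days, and until then I can only claim a difference between sensors.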